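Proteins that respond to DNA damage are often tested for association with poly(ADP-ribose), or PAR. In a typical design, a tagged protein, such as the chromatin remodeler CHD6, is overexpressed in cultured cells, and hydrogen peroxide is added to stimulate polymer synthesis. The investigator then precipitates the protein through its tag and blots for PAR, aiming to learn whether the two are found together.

Establish that cells expressing the bait contain induced PAR before interpreting any precipitate. A bait can change the abundance of the polymer. In HEK293 cells, overexpressed CHD6-GFP strongly depresses peroxide-induced PAR relative to GFP alone, even when the degrading enzyme PARG is inhibited. Too little remains for a useful co-immunoprecipitation, and a negative result says nothing about binding. CHD6 also lowers PAR in A549 cells, whereas its relative CHD4 does not, so family resemblance is a poor guide.

**Checking a new protein or system.** Express the fusion and the tag alone in parallel. Treat each for 1 hour with 5 µM PARG inhibitor, with and without 1 mM peroxide in culture medium. Blot whole lysates for PAR, the tag and a loading control, and confirm induction in the tag-only cells. Where few cells are transfected, stain for PAR and score only those carrying the tag.

**Supplying the polymer.** Prepare extract in NETN buffer with protease inhibitors and 5 µM PARG inhibitor to protect the added PAR. At 4 °C, incubate streptavidin-agarose with 50 µL of 10 µM biotin-PAR in PBS for 30 minutes. Quench with 500 µL of 80 µM biotin in 1 mM Tris, pH 8.8, for 15 minutes, and wash twice with NETN. Combine 5 µL of packed beads with 2 mg of extract and rotate for 2 hours. Wash up to five times with NETN, then blot for the tag.

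Run biotin-only beads to reveal sticking to the support, the tag alone to reveal tag-driven capture, and a known binder such as CHD4 to confirm that the beads work. Specific recovery demonstrates association with the supplied polymer. Direct contact and binding to cellular PAR require other evidence.

**Choosing the assay.** For another protein, try co-immunoprecipitation if induction matches the tag-only control, and use beads if it is much lower. For overexpressed CHD6, begin with the beads.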